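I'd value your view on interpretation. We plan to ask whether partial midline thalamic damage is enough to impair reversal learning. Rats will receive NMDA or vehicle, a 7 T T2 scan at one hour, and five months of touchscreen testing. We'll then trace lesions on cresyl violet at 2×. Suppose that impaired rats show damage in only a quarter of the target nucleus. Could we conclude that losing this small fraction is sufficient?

Your conclusion rests on an absolute size, and on everything outside your outline being intact. That is risky whenever a method shows the replacement cells along with the original ones, because depleted tissue can still look populated.

Here the glia take up cresyl violet. Low-power tracing can capture only about half the neuron-free volume, and estimates can drop much further by five months, probably as gliosis recedes. Your apparent quarter could be most of the nucleus, with damage extending into its neighbours. You would be crediting a small lesion with the effects of a large one.

The scans can't settle the size. At one hour the bright region can be distinct and at its maximum, with barely any after vehicle, so it helps to separate successful infusions from failures. However, it averages five times the final lesion, and individual ratios vary too widely to divide through.

Not every lab finds the same, so test this on your own brains. Reserve an adjacent series for NeuN and outline the neuron-free zone, including gliosis, on every fourth section. Compare the stains, using an undamaged structure to rule out unequal shrinkage. Claim that partial damage suffices only if NeuN shows most of the nucleus spared relative to shams.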